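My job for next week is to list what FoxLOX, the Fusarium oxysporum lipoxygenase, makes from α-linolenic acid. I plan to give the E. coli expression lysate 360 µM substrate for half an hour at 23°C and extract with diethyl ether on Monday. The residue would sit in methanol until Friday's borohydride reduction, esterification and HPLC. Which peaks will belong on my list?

Those four days in methanol need thought. Extracts of this reaction contain equal amounts of two 9-methoxy-16-hydroxy trienes after methanol handling, so listing every peak could credit the enzyme with my own bench chemistry. An epoxide that survives extraction and reacts with the solvent is the likely source, though that hasn't been proved.

On Monday, then, I'll split the fresh extract three ways. One part gets immediate LC/MS, with methanol absent from both workup and eluent. The others go into methanol and dry acetonitrile, side by side at one temperature. I'll sample both within minutes and again on Friday, looking for twin free-acid peaks at the calculated m/z of 323 in negative mode. I can't assume that a short exposure is harmless, and my reduction uses methanol too.

If the twins show up only in methanol, I'll list them as probable solvent artifacts. Should minutes suffice, I'll change the workup solvents as well. In either case, I'll drop the methanol storage and build my list from promptly analyzed extract.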